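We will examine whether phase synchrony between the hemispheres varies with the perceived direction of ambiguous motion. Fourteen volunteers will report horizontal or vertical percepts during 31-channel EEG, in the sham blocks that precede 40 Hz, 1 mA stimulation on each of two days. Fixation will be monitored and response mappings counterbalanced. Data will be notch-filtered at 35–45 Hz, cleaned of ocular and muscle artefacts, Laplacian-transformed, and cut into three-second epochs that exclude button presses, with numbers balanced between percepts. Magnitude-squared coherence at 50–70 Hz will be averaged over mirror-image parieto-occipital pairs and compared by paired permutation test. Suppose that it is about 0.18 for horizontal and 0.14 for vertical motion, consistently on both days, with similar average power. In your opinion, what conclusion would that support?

If this result proved misleading despite your controls, the likeliest culprit would be a shared signal that varies with the percept. Tiny saccades can survive fixation monitoring and cleaning, and their muscle spikes reach the gamma band. Your values correspond to coherency magnitudes of about 0.37 and 0.42, so a perfectly shared source would need to add roughly 9% to the power at both sites during horizontal motion alone. That is a lot for residual eye activity after a Laplacian, which removes the common reference and strongly attenuates distant sources. Your sustained epochs are also not locked to the burst of saccades that follows stimulus onset, and similar power gives some further reassurance. I consider this unlikely.

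Mains interference also falls within 50–70 Hz, but it has no reason to follow spontaneous perceptual switches on both days. Confirming that the difference extends beyond the mains bins would settle that. Stimulation aftereffects are similarly unconvincing, because sham comes first each day and any lingering effect would have to favour one percept.

Assuming the paired test supports the difference, I would conclude that parieto-occipital gamma coupling between the hemispheres is modestly but reproducibly stronger during perceived horizontal motion. This fits the need to integrate horizontal motion across the two visual hemifields, and balanced epoch numbers make estimator bias a poor explanation. Coherence reflects amplitude covariation as well as phase consistency, so a phase-locking measure would sharpen the wording. These sham data support an association with the percept, while leaving open whether the coupling causes it.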